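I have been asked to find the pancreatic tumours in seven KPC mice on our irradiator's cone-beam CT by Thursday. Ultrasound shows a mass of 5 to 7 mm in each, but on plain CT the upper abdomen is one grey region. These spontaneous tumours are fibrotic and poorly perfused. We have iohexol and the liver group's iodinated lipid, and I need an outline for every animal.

More projections would only reduce noise, so I need contrast. Intravenous iohexol clears within minutes and leaves the tumour unenhanced. The lipid is Fenestra LC, and my first thought is that it would show a dark tumour beside a bright liver. But poor perfusion only tells me about early delivery. Given a day, this agent accumulates in KPC tumours, so I should be looking for a patchily bright mass.

That makes Wednesday my injection day. I will give the supplier's dose intravenously and scan 24 hours later at 60 kV and 0.8 mA with 1440 projections, which costs roughly 6 cGy. Liver and spleen will be my bright references, and kidney my dim one. The tumour may range from kidney level to liver level, so I must identify it by shape and position and keep its dim patches inside my outline.

The evidence is thin and qualitative, and I have no Hounsfield cutoff to borrow. I will check my first few outlines against ultrasound before drawing the rest.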